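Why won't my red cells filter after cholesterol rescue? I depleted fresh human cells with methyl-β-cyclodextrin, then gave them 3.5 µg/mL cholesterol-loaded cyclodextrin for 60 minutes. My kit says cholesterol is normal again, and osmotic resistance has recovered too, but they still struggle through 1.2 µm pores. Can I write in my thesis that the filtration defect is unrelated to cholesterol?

First check whether the cholesterol domains at the cell rim came back. They can stay absent, with filtration still poor, even when content and osmotic resistance recover. Your kit cannot detect that.

Stain fresh, live untreated, depleted and rescued cells from one donor with mCherry-D4 and image confocally. Compare domains per face and rim fraction (rim domains divided by all domains), using tolerances preset from untreated replicates. Unless both recover, your rescue is incomplete and cholesterol remains a candidate. Evidence is limited, though, so don't claim that missing domains cause the defect.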